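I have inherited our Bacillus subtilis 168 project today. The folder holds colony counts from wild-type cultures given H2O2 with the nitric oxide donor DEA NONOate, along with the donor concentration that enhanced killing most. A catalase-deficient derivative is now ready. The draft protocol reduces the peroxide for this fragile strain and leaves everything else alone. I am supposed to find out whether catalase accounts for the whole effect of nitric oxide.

These counts arise from several effects of NO acting at once. In E. coli, a little NO blocks respiration, promoting iron reduction and Fenton damage. More NO inhibits catalase but also protects, possibly by binding iron. Without catalase, the extra dose adds protection to a sensitizing pathway that is already saturated. If Bacillus behaves similarly, the draft could give me a false negative.

So I must lower the donor too. I will start at 0.06 mM with a roughly bacteriostatic peroxide dose, trying 0.5 mM first. Those are E. coli values, and I cannot assume they transfer. I will find the lowest donor dose that stops oxygen consumption in my mutant and test up to fivefold above it, adding zero and the inherited dose. Each gets crossed with several peroxide levels, including zero.

From surviving fractions, I will calculate I = log10[S(both) / (S(donor) × S(H2O2))] and plot it against donor dose. Reproducibly negative values at low doses would reveal another target, even if the inherited dose gives zero. I will report no detectable remaining target only if the entire grid lacks sensitization.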